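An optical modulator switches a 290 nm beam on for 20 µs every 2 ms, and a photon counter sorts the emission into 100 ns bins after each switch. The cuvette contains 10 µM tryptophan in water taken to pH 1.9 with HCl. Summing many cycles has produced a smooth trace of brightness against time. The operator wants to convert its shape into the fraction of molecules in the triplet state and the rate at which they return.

The early trace arises from two overlapping population shifts. First, molecules enter the triplet at rate b and leave at rate kt. From dT/dt = b(1 − T) − kt·T, the dark fraction is

T(t) = [b/(b + kt)]·[1 − exp(−(b + kt)·t)].

Second, excitation apparently converts dim cations into brighter zwitterions. With pumping rate p and proton exchange rate k, a simplified treatment gives an excess bright fraction

Z(t) ∝ [p/(p + k)]·[1 − exp(−(p + k)·t)].

For small changes, brightness follows 1 − T + cZ, where c is positive. At pH 1.9,

k ≈ 0.8 µs⁻¹ + 0.8 µs⁻¹ mM⁻¹ × [HEPES].

Without buffer, k is close to kt in air. The opposing terms therefore develop together, and fitting T alone understates or misses the triplet. At 40 mM, k is about 33 µs⁻¹, so Z becomes small and settles within one bin.

Therefore, remake the sample in 40 mM HEPES at pH 1.9, although that is far outside its usual range. Because the mechanism is inferred, confirm at maximum irradiance that traces converge as HEPES increases from 0 to 40 mM. Then fit, allowing for slower dark states. The triplet's fractional amplitude A gives its population, and its relaxation rate λ gives kt = (1 − A)λ.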